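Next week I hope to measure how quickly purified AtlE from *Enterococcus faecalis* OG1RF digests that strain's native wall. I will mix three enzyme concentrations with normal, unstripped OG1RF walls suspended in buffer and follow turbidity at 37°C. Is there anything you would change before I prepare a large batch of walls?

Your substrate is the right one. Ordinary walls become a concern when you are searching for hydrolases by zymogram. In strain JH2-2, AtlE leaves no band on parental walls, although it clears autoclaved cells of a poorly cross-linked mutant. You, however, are using purified OG1RF enzyme in suspension, where it digests normal OG1RF walls. A weakened mutant would also take you away from the native wall you want to measure.

Prepare the batch from exponential-phase cells, at an OD600 of about 0.3, because AtlE digests those walls better than stationary-phase ones. Leave out any acid treatment, which would abolish digestion. Don't borrow JH2-2 walls either, as the OG1RF enzyme barely digests them in suspension.

Start every reaction at the same turbidity, mix consistently, and include walls without enzyme to account for settling and background loss. Run replicates at each concentration and compare the early slopes after subtracting that control. Go ahead with normal, unstripped OG1RF walls as planned.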